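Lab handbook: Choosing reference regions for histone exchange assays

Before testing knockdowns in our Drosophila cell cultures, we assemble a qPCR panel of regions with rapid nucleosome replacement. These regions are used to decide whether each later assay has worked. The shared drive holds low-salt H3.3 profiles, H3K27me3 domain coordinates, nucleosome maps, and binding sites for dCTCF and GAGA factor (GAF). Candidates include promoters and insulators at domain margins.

Most people begin by taking the tallest H3.3 peaks. That can put slowly exchanging regions in the panel and make good assays appear to fail.

1. Flag H3K27me3 boundaries and record the proteins bound within 1 kb, because the meaning of H3.3 depends on the class of site.
2. Remove dCTCF-bound boundaries from the fast list. Their H3.3 peaks coincide with lower metabolic labeling than in nearby chromatin. Hold back other boundary classes until checked, since several share this mismatch.
3. Start with GAF sites, where H3.3 and measured turnover increase together.
4. For each class, compare new-histone labeling (CATCH-IT) at the H3.3 peak with its flanks in our cell type. Follow the labeling when the two disagree, since it measures incorporation directly.
5. Account for nucleosome occupancy, because depletion alone may lower the label.
6. Validate each chosen amplicon by labeling. The class trends are averages from one fly line and cannot certify a locus. Until then, record it only as "H3.3-enriched."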